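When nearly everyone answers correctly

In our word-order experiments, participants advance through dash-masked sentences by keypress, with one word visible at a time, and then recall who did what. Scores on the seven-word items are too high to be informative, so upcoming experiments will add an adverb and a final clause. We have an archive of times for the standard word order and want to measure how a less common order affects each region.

1. Add the adverb and clause to both word orders and run them concurrently, because total length can affect every region, including those before any addition.
2. Leave the short-sentence archive out of this comparison. Although a heavier memory load sounds as if it should slow people down, expect times on unchanged words to drop by around 25%, enough to conceal a word-order cost.
3. Treat that figure as provisional, since it has not been established by random assignment. To verify it, allocate readers randomly to short or long sentences in one word order.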